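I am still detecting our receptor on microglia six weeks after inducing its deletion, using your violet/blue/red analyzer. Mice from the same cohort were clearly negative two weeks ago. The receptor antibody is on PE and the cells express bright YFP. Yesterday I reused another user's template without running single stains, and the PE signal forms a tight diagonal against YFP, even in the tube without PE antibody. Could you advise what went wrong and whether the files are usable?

This is almost certainly YFP spilling into the PE detector, with the borrowed template applying the wrong compensation. On a violet/blue/red instrument, the 488 nm laser excites both, and YFP emission extends into the PE filter. A tight diagonal without PE antibody cannot be receptor staining.

The files are probably usable, because digital FCS files normally retain uncompensated values. First check that neither YFP nor PE is off scale, since saturated events cannot be recovered. Then, using yesterday's exact voltages, record unstained YFP-negative cells, YFP-only cells at least as bright as your samples, PE beads and single stains for your other colors. Calculate a new matrix and apply it to the files. Use actual YFP, as FITC and GFP spill differently.

If you cannot run controls soon, your tube without PE can give a provisional correction: adjust until YFP-positive and comparable YFP-negative cells have similar PE medians. After compensation, use that tube to set the PE gate. Knockouts should match it, while undeleted controls should remain clearly positive.

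Bright YFP will still broaden the PE background and could hide dim residual receptor. If separation is poor or the signals were saturated, repeat with fresh single stains and suitable voltages, ideally moving the receptor to APC, which receives essentially no YFP spillover.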